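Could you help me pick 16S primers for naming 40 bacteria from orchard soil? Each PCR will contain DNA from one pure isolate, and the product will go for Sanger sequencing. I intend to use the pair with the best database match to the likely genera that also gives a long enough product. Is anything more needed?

Your plan is sound. Predicted coverage can mislead in a mixed community, where a group's portion of the reads depends on how well it amplifies compared with everything else present. With a single isolate in each tube, you have no portions to distort, and a qPCR comparison of abundances would add nothing. You just need a clean product to read. Favor primers that match well at the 3′ end, where mismatches obstruct extension, and include a no-template control. Order the best-matching pair and sequence your isolates.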